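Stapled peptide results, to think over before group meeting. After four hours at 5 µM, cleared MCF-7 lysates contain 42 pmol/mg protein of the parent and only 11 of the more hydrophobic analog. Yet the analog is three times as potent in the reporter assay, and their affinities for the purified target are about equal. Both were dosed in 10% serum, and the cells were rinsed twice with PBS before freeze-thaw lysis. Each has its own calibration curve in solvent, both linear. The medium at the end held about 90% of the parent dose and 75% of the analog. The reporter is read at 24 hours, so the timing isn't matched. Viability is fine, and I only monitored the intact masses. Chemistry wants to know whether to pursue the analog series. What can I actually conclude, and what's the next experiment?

You can conclude that less intact analog is recovered in the soluble lysate, but not that less enters the cells. A cleared lysate may hold only part of the cell-associated peptide. I'd tell chemistry to keep the series going, but hold off expanding it until recovery and on-target activity are checked.

The explanations I'd consider, likeliest first, are these:

1. The analog was lost in preparation. Hydrophobic or amphipathic peptides can stick to plastic, and may adsorb to membranes and proteins released by lysis and leave with the pellet. That needs checking for your pair, so extract whole cells with about 80% acetonitrile containing 0.1% formic acid. The analog's greater loss from the medium could reflect uptake, adsorption or degradation.
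2. Lysate suppresses the two signals differently. Linear solvent curves don't test this, so use matrix-matched curves and an internal standard.
3. Timing or metabolism differs. The analog may accumulate later or form an active fragment, which a time course with full-scan data should reveal.
4. Some reporter activity is off target. Check an endogenous target readout, a control reporter and, ideally, a nonbinding version of the analog.

Next, dose both at 5 µM in the same serum and harvest at 4 and 24 hours, with the reporter in parallel. In triplicate, compare whole-cell extraction with your current method, analyzing both supernatant and pellet. Include the medium and cell-free wells, and move the washed cells to fresh low-binding tubes before extracting so that plate-bound peptide isn't counted as uptake. Spike untreated samples before and after preparation to separate loss from suppression. The early spike must go in before the clearing spin, or it will miss any loss to the debris. If you kept the original pellets, extract those first, as that could settle it before group meeting.

If the gap closes or reverses, the original difference was largely down to recovery or timing. If the analog remains lower with good recovery and on-target activity, it may reach the cytosol more efficiently. Total cell levels include surface-bound and endosomal peptide, so testing that would take a chloroalkane penetration assay or cellular target engagement assay. Either outcome supports pursuing the series, whereas similar activity from the nonbinding control would argue against it.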